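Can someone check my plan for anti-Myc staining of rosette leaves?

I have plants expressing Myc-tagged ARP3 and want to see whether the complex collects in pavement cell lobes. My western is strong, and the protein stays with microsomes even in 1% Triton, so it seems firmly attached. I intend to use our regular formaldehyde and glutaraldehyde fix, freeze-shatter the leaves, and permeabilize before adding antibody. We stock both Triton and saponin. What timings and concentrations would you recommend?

Fixing with aldehydes and then permeabilizing is the standard route, but it can strip out ARP2/3 and leave a well-expressed protein looking absent. Your pellet result doesn't predict what stays in a fixed cell. I wouldn't count on saponin either, as that workaround is untested. What has worked is crosslinking with MBS both before and during fixation, after which a little Triton is fine.

MBS is 3-maleimidobenzoic acid N-hydroxysuccinimide ester, and it bridges amines and thiols. Dissolve it in dry DMSO and dilute it right before use. Tris, glycine or thiols in either fixing bath will use it up. You also need PEM, which is 100 mM PIPES, 10 mM EGTA and 4 mM MgCl₂, adjusted to pH 6.9.

Working at room temperature, start your leaf pieces in **PEM plus 400 µM MBS and 0.05% Triton for 20 minutes, with no aldehyde yet**. Follow with **an hour in PEM plus 200 µM MBS, 0.05% Triton, 2% fresh formaldehyde and 0.5% glutaraldehyde**.

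Next, wash in two changes of PEM plus 0.05% Triton, ten minutes each. Blot the pieces, freeze them between slides in liquid nitrogen, and break them between cold blocks. Shake gently for an hour in PBS plus 0.1% Triton. Do two five-minute washes in PBS plus 0.05% Triton and 50 mM glycine, and use that mix for your overnight primary at 4°C. Finish with your normal secondary and mounting.

Include anti-actin so you know which cells cracked open. If those cells lack Myc, revisit the crosslinking. The loss without MBS hasn't been quantified, and the advice comes from one lab, so run a batch without it and some untagged leaves at the same microscope settings.

Look for grainy staining, some nuclear signal, and dots around two to six times brighter than the diffuse label. Dots in lobes tell you location, but they don't establish activity.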